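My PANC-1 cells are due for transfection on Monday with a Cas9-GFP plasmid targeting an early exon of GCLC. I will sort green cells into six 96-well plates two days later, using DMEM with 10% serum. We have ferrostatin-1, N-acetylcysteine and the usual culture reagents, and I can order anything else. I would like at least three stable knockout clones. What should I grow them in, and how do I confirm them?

Have **3 mM reduced glutathione (GSH) and 100 µM β-mercaptoethanol** in every well before the cells land. Your six plates need about 120 mL, which takes 110 mg of GSH, freshly dissolved in water and sterile-filtered, and 218 µL of 55 mM β-mercaptoethanol.

Use both ingredients. With GSH alone, cultures can look fine on day four and still produce next to no colonies. Your ferrostatin-1 is unlikely to be enough, because apoptosis accounts for much of the death after GCLC loss in pancreatic cancer cells. Do not rely on N-acetylcysteine, which cannot bypass the missing enzyme, or on GSH ethyl ester, which may leave the cells depleted.

Then proceed as follows.

1. Begin supplementing on Monday and feed every two to three days. These timings are precautions that have not been tested. Continue for as long as you culture the clones.
2. Hold the plates for slow colonies. Even well-supported knockouts lag behind parental cells, so picking only the biggest favours incomplete edits.
3. Sequence the locus and immunoblot for GCLC. Do not reject the medium because cellular GSH remains low, as that is expected.
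4. Test how your clones die, because reports from different labs conflict. Wash out the supplements and compare nothing added, both supplements, 10 µM vitamin E and 20 µM Q-VD-OPh. Measure viability and BODIPY C11 oxidation across 96 hours, with a ferroptosis-positive control. You should see complete protection from the supplements, some from Q-VD-OPh and none from vitamin E. Should lipid peroxides climb and vitamin E rescue, include ferroptosis protection too.
5. Before simplifying the recipe, plate 1,000–3,000 knockout cells per 60 mm dish in the old and new media, and compare colonies on days 10 and 17. The doses are not optimised, and whether β-mercaptoethanol alone suffices is unknown.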